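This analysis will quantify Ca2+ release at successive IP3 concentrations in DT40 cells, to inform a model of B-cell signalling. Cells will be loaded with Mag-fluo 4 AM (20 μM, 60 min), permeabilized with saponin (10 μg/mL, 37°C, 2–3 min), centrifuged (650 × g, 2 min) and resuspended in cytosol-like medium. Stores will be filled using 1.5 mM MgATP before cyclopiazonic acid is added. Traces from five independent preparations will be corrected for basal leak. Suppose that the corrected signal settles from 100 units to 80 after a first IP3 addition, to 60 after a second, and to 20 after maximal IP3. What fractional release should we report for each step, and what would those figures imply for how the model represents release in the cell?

I need to settle the denominator first. Maximal IP3 leaves 20 units, so the responsive pool is 80 units, and the three drops are 20, 20 and 40. The first two look equal, but the second comes from a pool already reduced to 60 releasable units.

I wonder whether saponin and centrifugation could create the steps by breaking the endoplasmic reticulum into separate vesicles. With pumps blocked, though, any fragment with active channels should keep draining. To explain these plateaus, fragmentation would have to be extensive and leave compartments with very different IP3 sensitivities or release rates. Brief, dilute saponin acts mainly on the cholesterol-rich plasma membrane, and 650 × g is gentle. Partial release at submaximal stimulation is also an established behaviour of intact cells. Some structural change is possible, but I doubt that it creates the pattern.

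I also consider whether fluorescence tracks Ca2+ proportionally. Strong saturation in full stores would understate the first drop, but Mag-fluo 4 has a low affinity suited to luminal measurements. I would expect curvature to shift the percentages somewhat, and it could not turn continued emptying into successive plateaus.

I would report 25%, 25% and 50% of the initial IP3-sensitive signal, giving cumulative release of 25%, 50% and 100%, and state that this pool is 80% of the total signal. For the model, I would also give the fractions of the releasable content remaining before each step, which are 25%, 33% and 100%, the last by definition. The model should produce graded, incremental release that subsides at a constant submaximal IP3 concentration and resumes when IP3 rises. A single pool with a fixed permeability at each dose would instead drain completely. These figures do not identify what terminates release, and predicting intact B-cell signals will require adding back reuptake, cytosolic Ca2+ feedback, IP3 turnover and Ca2+ entry.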